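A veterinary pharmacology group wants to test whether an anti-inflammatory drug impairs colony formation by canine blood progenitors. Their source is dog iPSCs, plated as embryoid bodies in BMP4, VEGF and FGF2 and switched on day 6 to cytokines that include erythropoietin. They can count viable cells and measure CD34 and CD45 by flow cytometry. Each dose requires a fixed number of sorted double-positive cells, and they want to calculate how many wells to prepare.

Start from what a well contains. On day t after plating, the available yield is Y(t) = N(t) × f(t), where N is the viable cell count and f is the double-positive fraction.

CD34+ endothelial-like cells become enriched on days 3–5, before f rises. Around days 6–7, round cells emerge and cells bearing both markers are most evident. As these differentiate, f can fall to essentially zero by day 9. Floating cells continue accumulating until about day 18, becoming largely erythroid, but a large N multiplied by almost zero still gives almost nothing.

It follows that Y peaks near the cytokine switch, well before the culture looks most productive. A window only two or three days wide can also fall between widely spaced samples. Therefore plan for day 7 and measure Y daily on days 5–9, summing separately measured floating and adherent yields.

The number of wells is then the cells required divided by the product of peak Y and sort recovery. Measure both yourself, since yields are not established and the timing reflects apparently one line.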